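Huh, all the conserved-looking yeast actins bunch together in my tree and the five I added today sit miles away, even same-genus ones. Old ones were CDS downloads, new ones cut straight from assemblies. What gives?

Your new sequences probably still contain introns. Many yeast actin genes have one near the start, which CDS downloads omit, and it can wreck the alignment or shift the translation frame.

Run blastx on the five against a trusted actin protein:

- A split hit or unmatched stretch at the start suggests an intron. Extract the CDS with miniprot or Exonerate, checking the tiny first exon by hand (just 10 coding bases in S. cerevisiae).
- Hits in negative frames mean you need to reverse complement those sequences.
- Protein identity around 50% or lower suggests you grabbed an actin-related protein, so search the assembly again.

Then translate, check for internal stops, and realign everything from scratch by protein. The five should settle beside their relatives.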